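Two carcinoma lines can bind about equal numbers of Pseudomonas aeruginosa yet differ several-fold in both bacterial uptake and trypsin-protected ExoS on an immunoblot. The line that internalizes more bacteria gives the stronger band. If you confirm equal binding, trypsinize and read the remaining effector as injected, you miss the uptake difference and risk claiming a difference in surface injection that the blot cannot establish.

One possible explanation is that internalized bacteria supply the extra ExoS, since trypsin would spare what they contain or secrete. The band generally follows uptake, and internal bacteria visibly secrete GAP-inactive ExoS, but their share of the band isn't established. Alternatively, higher host Rho/ROCK activity may raise uptake and surface injection independently, making the injection difference real.

Either way, report the band as protease-protected, cell-associated effector. Before making any claim about injection, count internal and external bacteria separately. Two-color staining is workable, though not shown to be better than other methods.

First, infect parallel chamber slides of both lines, starting with 10^7 CFU/ml for 3 hours. Match the blot's medium, dose and duration as a precaution, although the benefit isn't established. Next, label external bacteria with an antibody against lipopolysaccharide. Then fix, permeabilize and label all bacteria in a second color. Include unpermeabilized wells, where every labeled bacterium should carry both colors. Finally, score about 150 cells per condition, using several independent infections and counting bacteria with only the second color as internal. Repeat for each strain, because ExoS itself alters uptake.

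Compare the between-line ratio of internal bacteria per cell with the ratio of band intensities. If the line with the stronger band consistently holds more, the blot is ambiguous, even when counts are low. Both explanations predict this, so don't infer a cause or divide the band by uptake. Similar counts argue against uptake as the explanation but don't prove injection, because internal bacteria might secrete different amounts in each line.

This behavior is known in one related pair of rat mammary carcinoma lines, MTC and MTLn3, infected with bacteria that lack their native effectors and express ExoS from a plasmid. Whether it extends further isn't established. Inactivating the ExoS GAP domain largely removes both differences between the lines. The band does not always follow uptake: inactivating the ADP-ribosyltransferase domain modestly strengthens it in MTC cells without detectably increasing internalization.

The blot alone is enough if you only want protected effector, whatever its route. Read a band difference as surface injection only if internal bacteria are essentially absent from both lines and binding and viability match. Otherwise, report both measurements and leave the route open.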